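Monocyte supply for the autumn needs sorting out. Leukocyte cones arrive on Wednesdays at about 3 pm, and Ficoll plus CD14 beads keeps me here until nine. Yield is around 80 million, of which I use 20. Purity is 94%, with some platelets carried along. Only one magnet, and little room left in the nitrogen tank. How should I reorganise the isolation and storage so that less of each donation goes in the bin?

I'd keep 20 million fresh and freeze the other 60 million as purified monocytes, which take far less tank space than PBMCs. Three vials of 20 million, or six of 10 million for smaller experiments, cover each cone. Expect to recover roughly 60 to 80%, so you could probably order every third week.

Freeze in 1 ml of cold 90% FBS with 10% DMSO, using a controlled cooling container at minus 80, and transfer to nitrogen the next day. If the tank fills, minus 80 will do for a few weeks. Thaw quickly into warm medium and rest overnight, or plate straight into M-CSF for macrophages. Compare fresh and thawed cells from two donors in your usual assay before switching, since cytokine responses can shift.

To get home earlier, hold the cone at room temperature and start on Thursday morning, checking once that responses survive the wait. Your 94% purity is fine, and two spins at 120 to 200 g for 10 minutes with the brake off, before adding beads, will remove most platelets. One magnet is enough with an LS column, which holds up to 100 million labelled cells.

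If your assay needs fresh cells, label only a third of the PBMCs to save beads and offer the rest to a neighbouring lab, provided the donor consent allows it.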